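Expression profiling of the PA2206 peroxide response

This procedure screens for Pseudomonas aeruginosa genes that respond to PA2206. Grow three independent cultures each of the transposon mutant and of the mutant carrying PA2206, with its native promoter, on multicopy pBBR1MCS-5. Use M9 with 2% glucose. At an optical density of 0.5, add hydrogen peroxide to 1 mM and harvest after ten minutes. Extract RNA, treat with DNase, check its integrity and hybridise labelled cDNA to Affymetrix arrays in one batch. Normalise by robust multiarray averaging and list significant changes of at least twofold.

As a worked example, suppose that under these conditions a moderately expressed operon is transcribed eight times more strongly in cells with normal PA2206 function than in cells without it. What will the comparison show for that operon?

Let's draw the two sides. Both have the same transposon background and receive the same peroxide treatment, but only one has functional PA2206. We are given an eightfold effect under these conditions, so we need to ask whether anything could shrink it more than fourfold and push it below our cutoff.

First, our functional strain carries a multicopy plasmid. The native promoter does not guarantee native protein levels, so we may have extra regulator. That could increase the operon's response, or change little if its promoter is already fully activated. To lose the signal, complementation would have to largely fail, or excess regulator would have to oppose its normal action, and nothing here suggests either. Carrying the vector could also shift some genes, especially if only that strain receives gentamicin. An empty-vector mutant would help us interpret other hits, but such effects are unlikely to cancel this particular eightfold difference.

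Next, we have the measurement itself. Arrays with robust multiarray averaging tend to compress fold changes, most severely near background or saturation. A moderately expressed operon sits in the useful part of the range. Eightfold is three log2 units and our threshold is one, so even losing a whole unit would leave a fourfold change. Each gene is also measured by multiple probes, and the operon's genes should move together, which makes a probe artefact an unlikely way to lose it.

We should therefore see the operon's genes expressed substantially more strongly in the complemented strain than in the mutant, and they should make the list of significant changes of at least twofold. The measured difference should be in the broad region of eightfold, with array compression tending to lower it and extra gene dosage possibly raising it. The screen will correctly identify the operon as responsive to PA2206, whether the regulation is direct or indirect.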